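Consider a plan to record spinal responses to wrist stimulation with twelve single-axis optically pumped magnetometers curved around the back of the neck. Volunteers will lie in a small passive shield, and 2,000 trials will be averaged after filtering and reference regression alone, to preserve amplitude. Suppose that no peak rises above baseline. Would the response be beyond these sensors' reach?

This analysis has been designed to lose as little signal as possible. Detection, however, depends on a ratio, and sacrificing some signal is profitable when more of the background goes with it. Residual fields spread evenly over the neck could bury the spinal response, and the sensors would be wrongly blamed.

In similar clusters on the scalp, first-order homogeneous field correction can halve amplitudes yet improve signal-to-noise ratio and localisation. A benefit at the neck is only a suspicion, since a deep source may itself look almost uniform.

Before accepting the negative result, remove bad channels, regress the references, and project the three uniform components out of both data and source model. Check whether the fraction of predicted spinal field retained exceeds that of baseline noise. Then compare signal-to-noise ratios at the expected latency with and without correction, and retain it if they improve across volunteers and the source is anatomically sensible.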